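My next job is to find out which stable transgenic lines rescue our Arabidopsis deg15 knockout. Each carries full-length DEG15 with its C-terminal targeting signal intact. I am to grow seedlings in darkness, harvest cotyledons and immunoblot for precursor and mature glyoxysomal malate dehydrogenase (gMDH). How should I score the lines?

I would distrust gMDH maturation as sole evidence of specificity in a test-tube digest, where an unrelated protease apparently makes the same cut. My samples, though, are dark-grown Arabidopsis cotyledons. Processing there requires DEG15 and agrees with thiolase processing, so gMDH is a sound readout and I need no additional substrates.

I will load equal protein from each line beside wild type and the untransformed knockout, resolve the two forms, and compare their proportions. Lines that regain the mature band will be scored as rescued and kept for seed.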